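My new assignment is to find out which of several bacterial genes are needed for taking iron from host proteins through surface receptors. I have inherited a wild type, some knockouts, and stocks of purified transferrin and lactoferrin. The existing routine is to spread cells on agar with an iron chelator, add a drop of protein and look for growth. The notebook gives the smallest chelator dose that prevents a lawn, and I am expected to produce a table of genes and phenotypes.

Everything hangs on the chelator dose, and I cannot take it from the notebook. A dose that merely stops the lawn can still let receptorless cells grow on transferrin, making an essential gene look unnecessary. Released iron is the probable cause, though that is unconfirmed, and running the protein over a sizing column will not cure it. My first need is therefore a known receptor-null mutant for each protein.

1. I will prepare plates spanning 10–50 µg/ml Desferal for the wild type and those mutants.
2. I will dilute log-phase cultures to OD600 0.05 and spread 100 µl. I can skip iron starvation, which is unnecessary and weakens growth.
3. I will put 5 µl of iron-loaded protein at 50 mg/ml straight onto the agar, with buffer and non-host transferrin as control spots.
4. For each protein separately, I will keep only doses at which the wild type grows well and the receptor mutant does not grow. Lactoferrin retains iron better, so its range may start lower.
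5. I will test every knockout on both proteins at each end of the accepted ranges. Any comparisons between isolates will sit well above the lower edge. The receptor mutants go into every run, and if one grows on its protein, I will repeat with more chelator.
6. I will resuspend each patch in 1 ml of buffered saline and measure OD600, with five or six replicates.

When filling in the table, I must remember that severe chelation can stop a mutant whose receptor is intact. If a knockout manages some growth where the receptor mutant has none, or struggles on both proteins, I will mark its role as possibly indirect and check with double mutants and complementation.

The guide concentrations rest on visual scoring of one *Moraxella catarrhalis* background on one medium. I will recalibrate whenever I change strain, medium or protein dose, or move into broth.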